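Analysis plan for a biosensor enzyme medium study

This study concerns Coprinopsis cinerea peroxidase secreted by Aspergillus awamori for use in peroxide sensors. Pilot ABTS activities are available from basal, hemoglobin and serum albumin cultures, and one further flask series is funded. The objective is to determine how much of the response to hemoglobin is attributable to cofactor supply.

The primary comparison will set filtered hemoglobin against autoclaved soy protein at 5 g/L and autoclaved skim milk at 7.5 g/L, matched for protein dose. Basal medium, fresh hemin and protein plus hemin will complete the series. All cultures will contain 5 g/L casamino acids and be assayed daily through day four.

We will not interpret hemoglobin minus albumin as the cofactor effect. In Aspergillus niger secreting manganese peroxidase, even ΔprtT strains can respond as strongly to heme-free soy or milk as to hemoglobin, yet weakly to albumin and not at all to hemin. That subtraction could therefore credit heme with a protein effect.

The endpoint will be F = (supplemented − basal)/(hemoglobin − basal), calculated from same-day, blank-corrected activities. An F near or above one for either protein will indicate that added heme is dispensable. Cofactor supply will become a priority only if hemin increases activity over the corresponding hemin-free culture.

Because evidence across laboratories is inconsistent, we will verify the outcome in independent cultures of our strain at several doses.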